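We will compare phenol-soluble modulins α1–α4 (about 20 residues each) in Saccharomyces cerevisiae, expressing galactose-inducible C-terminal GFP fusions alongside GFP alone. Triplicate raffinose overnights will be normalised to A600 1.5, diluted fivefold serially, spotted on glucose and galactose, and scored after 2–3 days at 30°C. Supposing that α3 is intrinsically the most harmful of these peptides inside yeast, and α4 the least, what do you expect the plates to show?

The main thing that could separate your plates from the intrinsic ranking is the tag. GFP is about ten times the mass of these peptides and could hinder their packing into fibrils or membrane assemblies. However, their activity rests largely on a short amphipathic helix, and such helices commonly still bind membranes when attached to GFP. All four also carry the same tag at the same end. To overturn the order, GFP would have to disable α3 selectively or make a milder peptide much more harmful. That is possible, but a general shift in severity is more likely. The tag should also help by protecting very short peptides from degradation.

Unequal accumulation could blur the comparison too. With the same promoter and vector and similarly sized products, I would expect this to affect close neighbours more than the two extremes, and fluorescence or an anti-GFP blot will reveal a large imbalance. Selection against toxic constructs before spotting should be minor, because raffinose leaves the promoter essentially uninduced while allowing prompt induction on galactose.

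I expect all five strains to grow about equally on glucose. On galactose, GFP alone should grow well down the dilution series, while α3 should show the weakest growth, with smaller colonies and spots fading out at earlier dilutions. The α4 strain should look closest to the GFP control, possibly indistinguishable from it, and α1 and α2 should fall between them in an order your premise does not settle. Each dilution step lost represents roughly fivefold fewer visible colonies, although the size of the gap cannot be predicted. Photograph on both days, since slow growers can catch up. Your design should recover the ranking, which you would report as toxicity of the GFP fusions.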